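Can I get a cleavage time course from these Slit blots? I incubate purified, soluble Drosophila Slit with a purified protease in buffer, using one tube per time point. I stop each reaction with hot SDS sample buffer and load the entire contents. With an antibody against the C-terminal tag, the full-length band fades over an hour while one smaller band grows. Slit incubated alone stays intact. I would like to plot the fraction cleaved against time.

Yes, ordinary densitometry will do. Subtract the background and calculate fragment / (fragment + full-length) for each lane. Use a dilution series to confirm that both signals are in the linear range. Also check that their sum stays roughly constant over the hour, which supports comparable transfer and detection. Then plot independent reactions alongside your protease-free control.

This calculation becomes doubtful with cleared embryo lysates, where a fragment might be discarded with insoluble matrix. Labs disagree there for unknown reasons: Slit's C-terminal fragment can be clear near 80 kDa without collagenase, or scarcely visible until collagenase reveals it near 40 kDa. A missing band alone therefore cannot measure cleavage. Anyone using embryos should check both sizes and the N-terminal fragment in their own preparation, then examine the medium and pellet and compare samples with and without collagenase.

You, however, load the whole of a reaction between purified proteins. There is no matrix to hold the fragment, and no fraction is thrown away. Go ahead with your plot.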